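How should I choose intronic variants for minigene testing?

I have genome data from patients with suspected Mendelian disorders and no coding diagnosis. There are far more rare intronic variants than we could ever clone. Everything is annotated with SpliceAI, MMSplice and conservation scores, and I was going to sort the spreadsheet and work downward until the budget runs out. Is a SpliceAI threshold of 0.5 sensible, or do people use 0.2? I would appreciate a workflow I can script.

Best answer: No threshold will do the whole job. Damaging branchpoint changes often get unremarkable SpliceAI scores, sometimes zero, and MMSplice and conservation can miss them too. Keep your predictor list for pseudoexons and other splice defects, but have the script write two more lists.

Feed both from everything that passes quality, frequency and inheritance checks, before any score filter.

For the branchpoint list, run BPHunter and accept scores of 3 or more out of 10. Alternatively, intersect your calls with sites mapped 3–100 bases before acceptors, pooling predicted and experimental maps because many real sites have never been observed directly. If you have no map, a consensus search 15–40 bases before the acceptor is an unvalidated substitute. You want substitutions or deletions hitting positions 0, −1 or −2 relative to the branchpoint. Mind the gene's strand, and test every deleted base.

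Sort that list with complete motif losses and hits at 0 or −2 on top, nudging down pyrimidine-to-pyrimidine changes at −2. An intron's only branchpoint takes priority, followed by the two closest to the acceptor where there are no more than three. Give credit for a full or relaxed consensus, several supporting sources and low population variation. Conservation can add credit but should never subtract it.

For the other list, collect variants that create an acceptor dinucleotide between the branchpoint and the normal acceptor, however feeble the new site looks. These can interfere while leaving the branchpoint intact.

Now give each list its own constructs, with numbers guided by segregation and clinical fit. Sorting the combined sheet by SpliceAI would undo all this work. Make sure your readout detects skipped exons and long retained segments, up to entire introns.

Many constructs will splice normally, and an abnormal one does not prove pathogenicity. Insertions are poorly served, and distant or newly formed branchpoints are not covered. The advantage over loose cutoffs or newer predictors is unquantified, so spike published variants of both classes into your input and see which routes recover them.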